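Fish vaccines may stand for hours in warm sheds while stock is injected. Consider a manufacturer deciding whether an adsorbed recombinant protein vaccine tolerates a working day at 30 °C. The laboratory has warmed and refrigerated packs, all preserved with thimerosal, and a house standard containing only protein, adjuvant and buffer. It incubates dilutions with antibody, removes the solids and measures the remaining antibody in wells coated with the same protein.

A quick reading against the house standard could pass a vaccine that has lost antigen. In a competitive assay, pale wells signify that the sample captured much of the antibody. Thimerosal can also make wells pale, because it remains dissolved after centrifugation and appears to affect the coating protein or antibody. It can change the curve's slope as well as its height, so a single correction factor is unreliable.

The proper comparator is the refrigerated product, which differs from the warmed product only in its temperature history. Assay the two side by side through identical dilutions. Describe the refrigerated series with a four-parameter logistic equation, and impose its upper plateau, lower plateau and slope on the warmed series. The percentage retained is 100 times the refrigerated midpoint concentration divided by the warmed midpoint concentration. A midpoint that doubles thus means that half the native antigen remains.

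Evidence for this interference covers few antigens. For a new product, compare unstressed curves with and without preservative, and confirm that warmed samples fit the imposed shape. The house standard is acceptable when the unstressed curves overlap throughout.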